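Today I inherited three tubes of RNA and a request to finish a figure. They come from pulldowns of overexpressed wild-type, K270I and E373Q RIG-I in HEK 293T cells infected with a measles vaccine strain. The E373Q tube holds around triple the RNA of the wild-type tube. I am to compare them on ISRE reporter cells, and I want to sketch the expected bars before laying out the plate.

I could draw E373Q at one-third height, but that would assume it collected all its usual viral RNA and then some host RNA besides. Why would it? Protein is limited, host duplexes are abundant, and letting go of them takes ATP hydrolysis. The mutant probably sits on 28S rRNA and seldom reaches a viral end. I will draw its bar near background and the wild-type bar well above. K270I has an ATP-binding defect instead, and its RNA belongs beside wild type.

The plate must therefore resolve a large loss. I will use 250 ng per well in 24-well format, with a wild-type dilution series running down to background. I also need irrelevant-protein and RNA-binding-mutant pulldowns from infected cells.

The curve gives me relative activity per mass, which I will multiply by relative RNA yield per recovered protein. I expect far less than the value of one that dilution predicts, possibly just an upper bound.

Since trapping is an inferred cause, I will also measure viral RNA in inputs and eluates, and mix preparations to check for inhibition.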